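A spot missing from yesterday's position, and another nearby, looks like one synapse lost and one gained. In developing mouse cortex, however, these fluorescent markers can simply move, so daily matching overstates turnover. Keeping only large spots doesn't cure it.

Plant genotyping has a counterpart. Some programs invent variants at sites that are identical throughout a family, probably by overlooking base qualities, and strict cutoffs leave many standing. Both procedures turn commonplace mismatches into novelties that survive an obvious filter.

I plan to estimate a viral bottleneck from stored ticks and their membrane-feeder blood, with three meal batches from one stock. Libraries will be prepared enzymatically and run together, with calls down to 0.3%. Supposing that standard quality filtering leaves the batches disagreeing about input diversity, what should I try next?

I am also equating mismatch with novelty, over enough sites for a slight error rate to matter. Damaged bases would be my shifted spots or invented alleles. The richest meal might just be the most damaged, making the bottleneck seem too severe. Stricter filtering probably won't help, since damage copied into cDNA reads cleanly.

Mosquito bloodmeals can show batch-specific surpluses of rare G>U without any sonication, probably because guanine oxidizes in blood. I can only suspect this in tick feeders. I'll therefore compare all twelve substitution classes across meals and ticks at equal depth. If G>U alone marks out the richer meals, I'll switch to an unaffected batch or sequence the stock, then recalculate every sample with and without G>U.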